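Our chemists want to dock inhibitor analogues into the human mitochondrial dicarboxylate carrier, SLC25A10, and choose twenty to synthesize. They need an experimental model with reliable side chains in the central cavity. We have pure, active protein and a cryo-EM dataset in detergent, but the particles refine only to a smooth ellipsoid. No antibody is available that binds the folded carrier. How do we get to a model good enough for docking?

Start from how a map forms. It averages noisy images whose orientations must be estimated. A carrier hidden in a micelle offers little orientation signal, so it needs a bulky marker, called a fiducial.

Alignment then follows the fiducial. If the joint swings by an angle θ in radians, an atom at distance r from it moves by about rθ. A 5° swing at 40 Å gives 3.5 Å, enough to erase the side chains that docking needs. Once there is enough mass to align, rigidity therefore matters most. A BRIL fusion with its Fab supplies mass, but junctions predicted to be continuous helices can still bend. A nanobody gripping a short, supported loop can hold more firmly, and that loop can be borrowed from a relative.

1. Take the published structure of uncoupling protein 1 with a nanobody on the loop between transmembrane helices 4 and 5.
2. Confirm that your equivalent loop has a similar length, varies among orthologs and tolerates mutation.
3. Superpose that complex on your model and transplant the entire epitope segment, about 20 residues. Cross over where the backbones agree, in helical register and without linkers.
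4. Mutate neighboring positions that support the loop or touch the nanobody to match the donor.
5. Copy the Fab-contacting framework residues of TC-Nb4 into the nanobody, sparing its antigen contacts, so that it binds the universal Fab, NabFab.
6. Combine the chimera, nanobody, NabFab and the elbow-stiffening anti-Fab nanobody, and confirm coelution before freezing.

Success rests on a single carrier so far. Compare expression and transport with wild type, and judge pilot maps by the carrier's helices, since a sharp Fab proves nothing about the joint. If the loop proves essential, fall back on BRIL. Dock only into well-resolved native regions, and exclude the graft.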